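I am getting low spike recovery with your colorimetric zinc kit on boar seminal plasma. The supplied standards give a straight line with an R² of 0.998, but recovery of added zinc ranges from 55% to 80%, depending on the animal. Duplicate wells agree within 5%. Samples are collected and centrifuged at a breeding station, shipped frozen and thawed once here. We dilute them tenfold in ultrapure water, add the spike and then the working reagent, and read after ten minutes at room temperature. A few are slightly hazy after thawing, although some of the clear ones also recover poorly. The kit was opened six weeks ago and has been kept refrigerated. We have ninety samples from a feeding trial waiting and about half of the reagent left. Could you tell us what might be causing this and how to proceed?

The likeliest cause is that seminal plasma proteins and citrate are binding the added zinc and competing with the dye. Their levels vary between boars, which fits your range of recoveries. Your standards and duplicates suggest that the reagent and pipetting are fine, but please hold the trial samples for now, as their own zinc may also be reading low.

We suggest deproteinising first. Mix each thawed sample thoroughly, since sediment can carry zinc, and add an equal volume of 10% trichloroacetic acid. Leave for ten minutes on ice, spin at 10,000 g or more for ten minutes, and dilute the supernatant fivefold to retain your tenfold dilution. Prepare standards and blanks in the same final acid concentration. Check that the acid does not shift the working reagent's pH, and neutralise the extracts if it does.

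Also check that sample plus spike falls below the top standard. Boar seminal plasma is rich in zinc, so you may need a twentyfold or fortyfold dilution, which also reduces interference. Haze is probably a minor contributor, given that clear samples fail too, and precipitation should remove it.

To conserve reagent, test your worst and best samples using the current method, a fortyfold dilution and acid precipitation, each with and without a spike. That takes 24 wells in duplicate, plus standards. Add the spike before the acid, at roughly the native zinc level. Reread the untreated wells at 30 minutes, since a rise relative to the standards suggests slow zinc release. Adopt the simplest method giving about 90 to 110% recovery and agreement between dilutions.

Before starting the trial, check that you have enough reagent for about 220 wells, covering duplicates, standards and a pooled control on each plate. If recovery stays low or reagent is short, ICP-OES or flame atomic absorption on acid digests is the dependable alternative.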